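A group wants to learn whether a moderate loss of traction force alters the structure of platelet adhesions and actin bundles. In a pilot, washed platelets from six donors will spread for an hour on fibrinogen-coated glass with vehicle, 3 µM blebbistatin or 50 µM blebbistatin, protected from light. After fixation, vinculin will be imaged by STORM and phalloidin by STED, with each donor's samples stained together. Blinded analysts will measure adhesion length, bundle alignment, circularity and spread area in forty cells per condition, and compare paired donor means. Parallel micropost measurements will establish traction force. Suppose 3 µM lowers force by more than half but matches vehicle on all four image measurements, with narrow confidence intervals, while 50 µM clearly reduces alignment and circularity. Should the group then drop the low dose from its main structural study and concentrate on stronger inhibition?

With six paired donors, blinded analysis and narrow intervals, I cannot put the lack of a difference down to noise. Protection from light deals with blebbistatin's photochemistry, and the fall in traction shows that 3 µM is active. Microposts are mechanically different from glass, so the force reduction may not be identical on both, but I see little reason for myosin to escape inhibition on one. I accept that these four measurements barely change.

How much of the structure do they describe? Circularity and area concern the outline of the cell. Alignment tells me which way bundles point, and length tells me how far an adhesion extends. None tells me how much vinculin an adhesion holds, how it is arranged inside, or how thick a bundle is. Those are plausible places for a moderate loss of force to act, since tension exposes vinculin-binding sites in talin and myosin helps gather actin filaments together. A platelet could keep its shape and its bundle directions while building sparser adhesions and thinner bundles.

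The response at 50 µM does not reassure me on this point. It shows that the analysis detects disruption of overall organisation, but says nothing about its sensitivity to finer changes. If those occur at 3 µM, the group would wrongly conclude that structure tolerates a halving of force. They would then spend the main study on severe inhibition, where changes in adhesions are tangled up with changes in cell shape, and which is not the condition they set out to understand.

I do not know whether finer changes exist, and a real absence would itself be a useful answer. But looking requires no new donors. The STORM and STED images already hold information at that scale, and staining each donor's samples together makes relative comparisons reasonable, provided acquisition settings matched.

I would keep the low dose. Before fixing the main study's measurements, I would have the blinded analysts return to the pilot images and compare vinculin localisation density within adhesions and actin bundle width, again using paired donor means.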